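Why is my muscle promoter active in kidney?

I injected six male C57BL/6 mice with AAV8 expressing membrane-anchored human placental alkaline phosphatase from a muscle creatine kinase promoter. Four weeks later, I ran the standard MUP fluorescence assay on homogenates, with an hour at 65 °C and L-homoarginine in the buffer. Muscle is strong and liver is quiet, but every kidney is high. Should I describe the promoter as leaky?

Not on this evidence. You are probably seeing the mouse's own enzyme. Heat and homoarginine suppress endogenous phosphatases well in most organs, but kidney homogenates can stay highly active even in animals given only saline. This is thinly documented, so check it in your colony.

Run kidneys from several vehicle-injected mice beside yours. Calibrate the slopes with placental phosphatase standards, normalize to protein, and subtract the vehicle mean from the treated mean, putting a confidence interval on the difference. Also stain fixed kidney from both groups, using transduced muscle as the positive control, or test for reporter mRNA.

If both groups are about equally high and nothing stains, call it background and explain why you omitted kidney from the specificity comparison. Faint expression could still be buried in that background. Call it leak only if there is an excess over vehicle and the second readout backs it up.

Until then, you can write: "Renal expression remains unresolved because endogenous heat-stable phosphatase could account for the activity observed."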